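Many yield curves have a hump: push beyond it and you get less. Chemists tag ketones in natural organic matter by converting them to amines. A moderate reagent dose works best, and a huge one does little better than an underdose. Nobody knows why.

Metabolic engineers can meet that shape when microbes convert an acid to an alcohol through an aldehyde. A slow aldehyde-making enzyme can beat a fast one in the fermenter, possibly because less aldehyde builds up. In either case, testing only the top setting hides the hump.

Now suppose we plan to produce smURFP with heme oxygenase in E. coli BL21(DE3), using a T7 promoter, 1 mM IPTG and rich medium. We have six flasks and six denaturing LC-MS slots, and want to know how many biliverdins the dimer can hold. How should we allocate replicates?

Six identical flasks would all sit at full drive, possibly on the downhill side. IPTG is our reagent dose, or our fast enzyme, and loaded protein is our product. We could get a beautifully reproducible underestimate of capacity.

With an arabinose promoter, smURFP loading depends on expression: strong induction fills about a fifth of chains, probably through biliverdin shortage, and tenfold weaker induction fills most. T7 needs its own titration. So run three flasks at 1 mM and three at 0.1 mM, going lower if expression hasn't dropped. Calculate holo/(apo + holo) for each. Above one half, some dimers must hold two. Before quoting a capacity, incubate the best batch with tenfold excess biliverdin, repurify, and book one more measurement.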